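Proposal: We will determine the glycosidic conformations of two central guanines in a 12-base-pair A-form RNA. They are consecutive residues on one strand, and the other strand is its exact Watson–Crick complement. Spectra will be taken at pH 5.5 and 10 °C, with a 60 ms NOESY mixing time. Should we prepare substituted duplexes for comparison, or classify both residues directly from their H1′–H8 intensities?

Review: The brief mixing time answers the common concern about relayed NOEs.

Direct classification would be unsafe if the residues alternated between well-populated shapes, since the resulting broadening can disguise short contacts. This happens when guanines face each other and trade syn and anti places in a Hoogsteen pair. Both can look anti, and N1-methylguanosine trapping with C8 measurements is then warranted.

These guanines, however, are stacked neighbours, each paired with cytosine. There is no G–G pair whose partners could trade places, and N1-methylation would probably just disrupt a normal pair. The authors should use the unmodified duplex, calibrate against cytosine H5–H6, and assign anti where the H1′–H8 peak is roughly tenfold weaker.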